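Dear colleague,

Genome modelling from Hi-C data is meant to turn DNA contact frequencies into a picture of the nucleus. Modellers often drop rare contacts between chromosomes as noise. Yet there are so many that together they hold the chromosomes in position, and without them the local folding looks sensible while the overall arrangement is wrong.

Immunologists have a similar difficulty when they call an antibody active only if it halves infection. Some HIV antibodies level off below that mark on many strains, so real activity is recorded as resistance. In both fields, a requirement suited to conspicuous cases erases a whole class of others. Now to your project.

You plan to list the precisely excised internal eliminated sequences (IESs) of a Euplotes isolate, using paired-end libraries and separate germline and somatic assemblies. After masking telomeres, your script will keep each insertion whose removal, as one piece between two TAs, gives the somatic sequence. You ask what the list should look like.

Your one-piece requirement corresponds to those cutoffs, and its likely victims are close neighbours. In Paramecium, two IESs with only one or a few retained bases between them align as one insertion. Removing everything between the outer TAs takes out retained sequence too, so both are generally rejected. I would expect a convincing list that runs a little short and suggests that IESs never sit side by side. For Euplotes, this is a suspicion to check.

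Unlike the modellers and immunologists, you have no cutoff to lower. Keep the exact match and allow two deletions. Gather the rejects, along with any unlisted somatic sites where read alignments repeatedly stop. Look for two nearby TAs at each junction, then for the same TAs and spacer inside the germline segment. Both parts must be TA-bounded and reach the minimum length in your own confident set. Before closing the list, confirm each pair with reads across its spacer and outer junctions.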